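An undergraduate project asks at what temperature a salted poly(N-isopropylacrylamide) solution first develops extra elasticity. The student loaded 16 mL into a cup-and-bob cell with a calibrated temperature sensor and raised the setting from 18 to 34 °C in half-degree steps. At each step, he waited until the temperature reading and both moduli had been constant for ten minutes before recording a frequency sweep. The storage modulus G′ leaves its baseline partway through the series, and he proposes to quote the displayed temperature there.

Whether the display can be taken at face value follows from how heat reaches the liquid and the sensor.

1. Let the jacket temperature be J. Approximate the liquid temperature L as relaxing toward it with lag time a, so that dL/dt = (J − L)/a.

2. If the jacket warms steadily at rate r, the liquid eventually warms at that rate too. Substituting dL/dt = r gives L = J − ra.

3. The sensor has its own overall lag time b, so its reading is R = J − rb.

4. Subtraction gives R − L = r(a − b). The error scales with the heating rate, and its sign depends on which part responds more slowly.

5. If b exceeds a, as it might for a sensor in a bob warmed through the sample, a fast ramp places a transition too low. Ramp users should therefore compare rates from about 0.2 to 2 °C/min and retain the slow range where the onset is constant. This model is a plausible account only, and findings from different labs conflict, so check it with a thermocouple in the liquid before applying it to a ramp.

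6. During a hold, r is zero and any remaining difference decays away. Both L and R settle, whatever the values of a and b.

The student recorded every point after the temperature and moduli had settled, so step 6 describes his data. There is no lag error to remove, and a rate series would add nothing to this reading.

He can proceed as proposed. He plots G′ against displayed temperature, finds the first step that rises clearly above the baseline, and confirms from his existing sweeps that it is the same step at each frequency. He quotes that temperature with half-degree resolution. The appropriate name is the pre-gel onset, since associating chains can add elasticity ahead of both network formation and clouding.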